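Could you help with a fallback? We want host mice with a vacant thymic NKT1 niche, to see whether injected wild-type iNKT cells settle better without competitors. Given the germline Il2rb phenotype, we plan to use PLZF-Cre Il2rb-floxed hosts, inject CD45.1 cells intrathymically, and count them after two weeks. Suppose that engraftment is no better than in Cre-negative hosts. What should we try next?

Start with the vacancy, which you are inferring from a different way of removing the same gene. A treatment that reaches its targets unevenly over time can leave enough of them working to maintain the whole population.

Heart researchers meet a related timing problem. Soon after an infarct, a reporter for fibroblast activation misses most activated cells, probably because it lags behind the protein it represents. Your Cre likewise needn't have finished its work when PLZF appears. If resident cells mature anyway, you will be comparing two occupied niches, and might wrongly decide that competition doesn't matter.

For this cross, do expect normal iNKT numbers, stages and subsets. The likely reason is that PLZF-Cre deletion builds slowly, never reaches every cell, and leaves some CD122 on deleted cells. So before raising the donor dose, count host NKT1 cells, and measure excision and surface CD122 from stage 0 through stage 3. Then consider CD4-Cre, which acts earlier but also affects regulatory T cells and needs the same validation. Choose new hosts only once you see early loss of the protein and a real shortage of resident NKT1 cells.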